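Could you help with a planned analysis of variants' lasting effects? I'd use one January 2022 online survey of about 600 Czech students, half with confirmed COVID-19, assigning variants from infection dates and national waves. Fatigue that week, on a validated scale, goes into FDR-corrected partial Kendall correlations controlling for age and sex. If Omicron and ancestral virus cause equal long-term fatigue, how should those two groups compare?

I start with what the scale responds to, which is how tired someone felt that week, whatever the cause. That includes lasting effects of infection, but also acute illness and ordinary convalescence, so I need to know how long ago each group was infected.

Omicron became dominant in Czechia around early January 2022. Anyone assigned to it would therefore be days to a few weeks past infection, and some would still be ill. Ancestral infections date from 2020 to early 2021, roughly a year or more before the survey. Since fatigue is common during COVID-19 and the following weeks, I expect this difference to be substantial, and it could easily exceed any lasting effect. January exams might also tire students, but they affect both groups and concern me much less.

Could I adjust for it? Controlling for age and sex does nothing about recovery time, and FDR correction cannot remove bias. Adding time since infection would not rescue the comparison either, because variant is assigned from that same date and the groups do not overlap. Excluding infections within the past three months would remove the entire Omicron group.

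So even with equal long-term fatigue, I would expect the Omicron group to report more fatigue, though significance would depend on its size. This survey cannot measure Omicron's lasting effects. I would report that group as acute or recovering, restrict long-term analyses to earlier infections, and survey again so that variants can be compared at similar intervals after infection, with uninfected controls and reinfections recorded.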